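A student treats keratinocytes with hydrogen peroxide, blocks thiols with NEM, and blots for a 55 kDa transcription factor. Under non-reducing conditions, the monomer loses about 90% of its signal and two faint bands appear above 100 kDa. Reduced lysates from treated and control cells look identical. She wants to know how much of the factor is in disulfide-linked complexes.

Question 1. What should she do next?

Answer. She should run a diagonal gel, which reduces the protein after sorting it by size. She cuts out treated and control non-reducing lanes, incubates them for 15 minutes at 65 °C in 500 mM DTT, and lays each across a second gel under reducing buffer. After running and blotting, she measures unsaturated spots at 55 kDa. With D as the spot on the diagonal and C as the sum of those from larger species, the complex fraction is approximately C/(C + D).

Question 2. Why do her existing blots not establish a value of 90%?

Answer. A reversible modification may stop the antibody from recognizing monomer, so most of the factor could still be at 55 kDa. Reducing the lysate both restores recognition and breaks complexes, which makes the two explanations look alike.

Question 3. If C were a quarter of D, what could she conclude?

Answer. Roughly 20% would be complexed and 70% would be hidden monomer, assuming the control was fully detectable monomer. These values are semiquantitative, since large complexes may enter gels poorly, and they identify no modification.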